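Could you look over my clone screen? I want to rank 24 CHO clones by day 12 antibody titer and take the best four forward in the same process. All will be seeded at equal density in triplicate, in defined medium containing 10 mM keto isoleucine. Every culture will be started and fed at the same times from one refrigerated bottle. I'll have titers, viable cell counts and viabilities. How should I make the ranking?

The natural first move is to sort the clones by mean final titer, and here that is right.

Keto isoleucine complicates matters when supplemented medium is compared with plain medium. It can lower riboflavin during cold storage, before any cells are present, so the two groups may differ in vitamin supply as well as in the additive. Your clones, however, all draw on one bottle on one schedule. Any riboflavin missing at a given feed is missing equally for all 24, and you want the best performers in that very process. The ranking needs no vitamin assay or correction.

Randomize the culture positions, harvest together on day 12, and measure titers against the same standards. Calculate the mean and spread of each triplicate. For close calls, look at harvest viability and at specific productivity, which is the antibody made divided by the time integral of viable cell number. Keep the medium as planned and advance the four highest producers, using those two measures to break ties.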